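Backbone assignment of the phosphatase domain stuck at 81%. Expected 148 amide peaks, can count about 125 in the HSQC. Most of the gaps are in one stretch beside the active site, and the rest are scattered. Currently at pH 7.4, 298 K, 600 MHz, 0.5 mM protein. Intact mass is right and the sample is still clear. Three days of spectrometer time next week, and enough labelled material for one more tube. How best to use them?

I would make the last tube at about pH 6.5 and spend most of the time on triple resonance spectra. You have assigned roughly 120 of 125 visible peaks, so the job is to recover missing signals. The scattered gaps probably reflect solvent exchange, which that pH drop slows about eightfold. The active site stretch is more likely broadened by conformational exchange, which a ligand may suppress.

Beforehand, check solubility overnight at the new pH, with and without ligand, using unlabelled protein at 0.5 mM. Settle for pH 6.8 if it clouds. Phosphate at 10 to 20 mM or tungstate at 1 to 2 mM is a reasonable start, although both can precipitate catalytic metals, in which case use a known inhibitor.

Give the first half day to HSQCs. Run the old sample at 288, 298 and, if stable, 308 K, then titrate in ligand, and compare with the new tube. Peaks gained at lower pH suggest solvent exchange, while those gained with ligand or warming suggest conformational exchange. A quick HNCO will reveal peaks hidden by overlap.

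Put the new tube in the best condition and spend two days on HNCA, HN(CO)CA and CBCA(CO)NH with 25 to 30% non-uniform sampling, adding HNCACB if sensitivity allows. Keep the remainder for a nitrogen-edited NOESY. Titrate in small steps so that your existing assignments can follow the peaks.

If the stretch stays invisible, collect what carbon shifts you can from the following residues' amides and report it as probably exchange broadened. That is common in phosphatases, and 81% is enough for much useful work.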